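**Opening a sample before cleaning it**

Envelope purification aims to deliver large bacterial complexes clean enough for electron microscopy. When the wall-digesting enzyme is given only to intact cells, wall-binding proteins can swamp the target, probably riding on scraps that the enzyme never reached. Lysing first and digesting the exposed material helps to shed them.

Embryologists meet a related difficulty when dating gene activity. Faint RNA in dense facial tissue can go unstained in a whole mouse embryo, possibly because probes enter poorly, yet show in frozen sections. Both procedures apparently depend on exposing the material before treating it.

**Worked case**

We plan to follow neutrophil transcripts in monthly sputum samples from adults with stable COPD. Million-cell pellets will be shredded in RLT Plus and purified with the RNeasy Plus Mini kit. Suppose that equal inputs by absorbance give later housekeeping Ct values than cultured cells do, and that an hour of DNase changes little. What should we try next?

Both cleanup steps require their substrate to be out in the open. When part of it is enclosed, repeating the treatment is an inefficient way to reach it.

The bacteria in sputum probably survive lysis, keeping the column from their DNA much as dense tissue may keep out a probe. Like the wall-binding proteins, that DNA accompanies the product. It raises absorbance, so reactions get too little RNA, and late Ct values could be mistaken for low expression.

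The envelope remedy of digesting again transfers badly, however. Clearing this DNA can take six rounds of DNase, at the expense of RNA quality. Return to a spare pellet and break the bacteria first. Add 350–600 µL RLT Plus and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, since 3 mm glass beads leave some DNA. Spin at 12,000 × g for 1 minute, load the gDNA eliminator, and purify without DNase. Universal bacterial PCR without reverse transcription should then show a band from the old preparation and none from the new.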